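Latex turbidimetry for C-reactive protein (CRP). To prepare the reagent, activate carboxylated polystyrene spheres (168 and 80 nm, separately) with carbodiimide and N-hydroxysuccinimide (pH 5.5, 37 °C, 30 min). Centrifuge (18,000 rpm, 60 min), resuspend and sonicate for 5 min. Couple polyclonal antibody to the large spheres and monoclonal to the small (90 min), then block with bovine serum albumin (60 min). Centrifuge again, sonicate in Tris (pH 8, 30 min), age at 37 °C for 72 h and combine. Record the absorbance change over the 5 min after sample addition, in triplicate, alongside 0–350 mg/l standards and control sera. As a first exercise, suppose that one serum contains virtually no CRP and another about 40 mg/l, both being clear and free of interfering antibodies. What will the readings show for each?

Latex turbidimetry relies on rigid spheres that stay dispersed until antigen bridges them, and carboxylated polystyrene of these sizes is its standard material. Could preparation nevertheless deform or clump them? Polystyrene remains glassy to roughly 100 °C, so aqueous activation, pelleting and ageing at 37 °C should leave its shape intact. Some clumping is plausible because activation reduces surface charge, but albumin blocking, sonication and pH 8 favour redispersion.

To mimic CRP, clumps would also have to grow appreciably during the five-minute reading. Those formed earlier contribute to the starting absorbance, which is subtracted. A reagent aggregating that quickly by itself would be exposed by the zero standard.

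Antigen excess could suppress bridging, but that concern belongs near or above the top of the 0–350 mg/l range, far from 40 mg/l.

The serum with virtually no CRP should therefore show almost no absorbance change, matching the zero standard. The other should show a clear rise as CRP cross-links the spheres, reading about 40 mg/l against the calibration curve.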